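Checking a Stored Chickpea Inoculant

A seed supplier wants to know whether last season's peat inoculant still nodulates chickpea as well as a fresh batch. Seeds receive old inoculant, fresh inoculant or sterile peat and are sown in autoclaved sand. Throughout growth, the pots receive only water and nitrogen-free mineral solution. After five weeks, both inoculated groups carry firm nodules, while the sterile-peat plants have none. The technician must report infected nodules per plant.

The choice of scoring method depends on what could have produced the swellings. When chickpea is treated with a cytokinin such as benzylaminopurine, limited evidence indicates that it can form pseudonodules which become pink with age while lacking rhizobia. Such roots need to be scored from infected cells in stained sections.

These plants received no cytokinin, so the ordinary colour check is appropriate. The bare control roots also give no sign of contamination.

Wash each root system gently over a sieve, remove the nodules and count them. Halve each with a clean blade and inspect the cut face promptly. Count pink or red interiors as infected, and tally white, green and decayed nodules separately, since these may be immature, ineffective or senescent. Code the pots so that the scorer does not know the batch. Compare pink nodules per plant between the inoculants, treating each pot as a replicate, and report the difference with a confidence interval. Routine sectioning is unnecessary for this question, although quantifying nitrogen fixation would require a separate measurement.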